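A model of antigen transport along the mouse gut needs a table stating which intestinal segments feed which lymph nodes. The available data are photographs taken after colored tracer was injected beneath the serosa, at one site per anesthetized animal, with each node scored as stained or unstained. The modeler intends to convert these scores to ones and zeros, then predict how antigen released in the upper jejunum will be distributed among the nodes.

Begin with how a score arises. A node is stained when tracer reaches tissue or vessels feeding it and travels onward in visible amounts. Staining therefore represents the injected segment's drainage only under two conditions.

First, the tracer must stay local. Evans blue and Chicago blue at 2% drain but spread widely, creating false ones.

Second, it must enter lymphatics during observation. India ink and graphite stay local without visibly draining, creating false zeros. Both errors are systematic, so averaging more animals removes neither.

Black Chinese calligraphy ink meets both conditions, reaching the node within seconds. It follows that the table should be built with this ink, and that blackness alone cannot qualify a replacement. With the nodes exposed and video running, inject 10 µl subserosally, verify a pocket, and follow the lymphatic. Enter a one for each connected node darkened at one minute. Upper jejunum should mark the two most proximal small-intestinal nodes.

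These premises are qualitative and rest on single ink brands, AMI being the calligraphy ink. Verify both conditions in the ileum before scoring. The resulting table gives connections, so transport rates need separate measurement.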